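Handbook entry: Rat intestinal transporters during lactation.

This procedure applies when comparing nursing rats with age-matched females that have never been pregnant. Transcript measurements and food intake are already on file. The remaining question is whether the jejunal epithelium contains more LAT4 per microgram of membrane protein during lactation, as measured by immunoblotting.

1. Leave the mucosa attached, because scraping, though faster, can leave LAT4 too degraded to measure.
2. Open, gently wipe and triple-wash the tissue in calcium- and magnesium-free PBS to remove digestive enzymes. Maintain 0–4°C and include protease and phosphatase inhibitors.
3. Rotate pieces in PBS with 2 mM EDTA for 30 minutes to loosen the epithelium intact.
4. Invert in fresh PBS, then pellet and rinse the released villi, so that only clean cells are lysed.
5. Verify full-length LAT4 in one rat first, since this advice rests on limited experience in mice.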